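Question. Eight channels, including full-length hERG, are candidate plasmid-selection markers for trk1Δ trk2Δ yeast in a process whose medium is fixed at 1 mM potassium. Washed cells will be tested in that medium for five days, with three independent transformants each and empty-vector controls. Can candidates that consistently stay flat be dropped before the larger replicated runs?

Model answer. Potassium carried over from preculture could fake growth, but these cells are washed.

One input level is judging very different candidates, and such tests record weak responders as nonresponders. Filaments graded for a rat's paw, for example, can be too gentle to make it withdraw its chin while eating.

That may well happen here, since hERG can fail at 1 mM although it rescues at 5–10 mM. Evidence between labs is mixed, so anyone asking whether it functions should check just below the empty vector's growth threshold.

This project, though, needs a marker that works at 1 mM. A channel needing more is as unusable as a dead one. Drop the consistent failures without a titration, record them as "no rescue in process medium", and spend the replicates on those that outgrow empty vector.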